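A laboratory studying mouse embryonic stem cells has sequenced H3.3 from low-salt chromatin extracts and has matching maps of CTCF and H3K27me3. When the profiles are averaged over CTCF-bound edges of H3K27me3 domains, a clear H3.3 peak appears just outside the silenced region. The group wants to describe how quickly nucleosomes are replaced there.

The amount of H3.3 at a position depends on which variant is deposited and on how long it stays. It follows replacement across the genome, but the relationship can reverse within one class of site. At dCTCF-bound domain edges in cultured fly cells, H3.3 peaks where metabolic labeling shows less turnover than in adjacent chromatin. At GAGA factor sites, the two rise together.

That evidence comes from averages in one fly line and cannot set the direction in mouse, so measure it:

1. Label new histones metabolically in the same stem cells, for example by CATCH-IT.
2. Align sharp domain edges with the silenced side always on the left.
3. Separate them by the proteins bound within 1 kb, keeping CTCF sites outside boundaries for comparison.
4. Plot H3.3, labeling and nucleosome density for each class.
5. Compare labeling under the H3.3 peak with its flanks, checking that any dip survives correction for occupancy.

Let the labeling decide the direction. Until it is available, report H3.3 enrichment without suggesting faster replacement.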